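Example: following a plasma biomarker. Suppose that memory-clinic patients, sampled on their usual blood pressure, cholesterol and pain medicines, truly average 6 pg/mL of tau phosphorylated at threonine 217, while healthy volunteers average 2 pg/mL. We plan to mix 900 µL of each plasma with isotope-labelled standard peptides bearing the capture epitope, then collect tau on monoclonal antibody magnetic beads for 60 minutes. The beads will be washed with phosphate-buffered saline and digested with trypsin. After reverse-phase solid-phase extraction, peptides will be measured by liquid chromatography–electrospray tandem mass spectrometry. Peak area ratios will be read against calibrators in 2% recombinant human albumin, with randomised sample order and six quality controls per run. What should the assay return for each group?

The first difference I notice between the groups, apart from tau, is medication. Drugs and metabolites can circulate at a millionfold molar excess over this analyte, so I want to know whether they could distort the ratio. To erase the group difference, they would have to cut the patients' apparent tau by two thirds relative to the labelled standard.

I start with capture. Ordinary antihypertensives, statins and painkillers don't resemble a tau epitope, and I see no reason for them to block a monoclonal antibody at therapeutic concentrations. The standards also carry that epitope and enter before the beads, so a general fall in capture would reduce both signals and largely cancel.

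Next I consider ion suppression and overlapping peaks. Most small molecules leave with the plasma and bead washes, and extraction and chromatography separate the remainder further. Anything still suppressing the tau peptide would suppress its coeluting labelled partner almost equally. A false signal would have to survive cleanup and match the retention time, precursor mass and fragment masses of a phosphopeptide. I find that very unlikely, and abnormal fragment ratios would usually expose it.

I also wonder whether short standards and albumin calibrators perfectly mimic native tau in plasma. Capture and digestion could differ somewhat, shifting the absolute values. But nothing here suggests a large mismatch, and a shared proportional bias would preserve the group ratio. Plasma spike recovery would size that effect, while the low quality controls should confirm precision near 2 pg/mL, where the sample contains only about 1.8 pg.

I expect the assay to return about 6 pg/mL for the patients and about 2 pg/mL for the volunteers, preserving the threefold difference within ordinary analytical error. Their usual medicines should not materially bias the measurement.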